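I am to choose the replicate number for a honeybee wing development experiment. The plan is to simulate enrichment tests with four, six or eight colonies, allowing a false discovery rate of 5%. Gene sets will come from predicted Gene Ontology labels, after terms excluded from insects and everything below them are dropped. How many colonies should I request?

My simulations would inherit a yes-or-no decision made before any gene is examined. When such decisions rest on a property that some true cases lack, those cases vanish together. Maize geneticists meet this when they require one fertility-restoring mutation in every fertile descendant: some plants carry new restorers, so the correct gene gets rejected.

My required property is a permitted ancestry. If insect processes sit beneath vertebrate headings, their gene sets will shrink or disappear. I could then budget for the wrong number of colonies, and no replication would recover a deleted term.

Downward pruning does remove valid plant terms, including ones curated for root development. I only suspect it in insects, so I will count the experimental insect annotations it removes. I will assemble my vocabulary from experimental annotations across insects, add insect-only terms and all ancestors, and review constraint conflicts singly. Predictions outside it will move to their most specific allowed ancestors. Only those gene sets will go into the simulations.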